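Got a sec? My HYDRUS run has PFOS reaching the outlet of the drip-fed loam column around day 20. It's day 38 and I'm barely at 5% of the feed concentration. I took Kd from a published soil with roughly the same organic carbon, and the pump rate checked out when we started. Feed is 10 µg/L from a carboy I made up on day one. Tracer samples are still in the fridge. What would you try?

My bet is that the model is missing adsorption at air-water interfaces. A drip-fed column is usually unsaturated, so PFOS can be held back much more than a batch Kd predicts.

Run the tracer samples first, and send the carboy and dripper water for PFOS analysis. Then work through these:

- If the tracer is on time and the feed is right, you have extra retention. Measure Kd on your own loam near 10 µg/L, since soils with similar organic carbon can differ severalfold. Any delay that Kd can't explain is probably interfacial.
- If the tracer is late, correct the flow or water content in the model. Weigh a day's effluent regardless, because pump tubing may have drifted since the tracer passed.
- If the feed is low, suspect losses to the carboy, tubing or sample filters, as PFOS won't have degraded. Replace the offending part and model the measured input.

Keep the column running at the same rate, since 5% may be the start of the front. For steady flow, you can give HYDRUS an effective Kd by adding Kaw × Aaw / bulk density, where Kaw is the interfacial adsorption coefficient and Aaw is interfacial area per soil volume. Do the same for any drained sand under the loam, as each centimetre may delay PFOS by tens of millimetres of drainage.

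If time runs out, slice the column, including any sand, into 2 cm sections, extract them with their pore water and fit retardation to the depth profile.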